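A heavy pellet looks like a good yield of alginate, the gelling agent that chemists precipitate from kelp extracts with calcium. That impression can be badly wrong, since calcium also brings down other material, and the balance weighs it all. More generally, a method that collects several things together will exaggerate whichever one goes on the label.

**Exercise**

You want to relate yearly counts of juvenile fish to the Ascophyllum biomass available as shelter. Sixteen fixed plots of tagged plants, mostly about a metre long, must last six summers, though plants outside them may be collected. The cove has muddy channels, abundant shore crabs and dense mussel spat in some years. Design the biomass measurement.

**Solution**

Since the plants must stay, size has to substitute for weight, and a tape is no more selective than a precipitant. Drawn around the widest part of a plant, as is usual, it collects a bundle equivalent to the pellet, with shoots as the alginate and trapped mussels as the impurity. Biomass will read high after settlement, and any response of fish to mussels could be mistaken for a response to shelter.

A chemist could purify the pellet. You cannot clean the bundle, because byssus threads fasten the shoots together and they break when pulled apart. Instead, measure length and the circumference around all shoots 2–3 cm above the holdfast, using length alone for plants of 2–10 cm. Do the same on about 200 outside plants, clean and weigh them, and fit log mass against log(length × circumference), treating the small plants separately. Accept the poorer fit, and use this method in all six summers, including those without spat.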